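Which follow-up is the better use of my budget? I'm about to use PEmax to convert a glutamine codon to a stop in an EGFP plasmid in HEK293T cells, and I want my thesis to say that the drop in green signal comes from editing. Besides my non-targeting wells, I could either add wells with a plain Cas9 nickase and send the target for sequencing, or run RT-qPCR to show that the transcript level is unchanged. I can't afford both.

Go with the nickase and sequencing. In your system, Cas9 H840A without reverse transcriptase, given a reporter-targeting pegRNA, produces modestly less EGFP than PEmax with a non-targeting guide. The mRNA stays similar across those conditions and with real editing, so a flat qPCR result would leave your question unanswered.

Here is how to set it up.

1. Put a non-targeting pegRNA in the same GFP-free backbone as your real one.
2. Make four mixes: PEmax with your pegRNA, PEmax with the non-targeting one, nickase with your pegRNA and nickase with the non-targeting one. Any additional pegRNA gets its own nickase control.
3. For each well of a 24-well plate, begin with 900 ng PEmax, 300 ng pegRNA plasmid and 30 ng reporter. Match those amounts in the nickase wells.
4. Collect cells at 48 hours for protein measurement and DNA extraction.
5. Look at the nickase wells first. If your pegRNA gives less EGFP than the non-targeting one, you have targeting background. If both sit equally far below non-targeted PEmax, changing plasmids is responsible. If neither is down, you have no detectable background.
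6. Amplify the target and obtain more than 50,000 reads per amplicon. Divide the reads that have your stop codon and no indels by all mapped reads to get efficiency.

Don't skip the non-targeted nickase. The background might come from targeting or from swapping plasmids, and that group lets you tell them apart.

You may well see more EGFP loss than sequenced editing. The background is one possible contributor, and another is that your reads include plasmids that were never expressed or edited, so don't count on a subtraction to close the gap. In the thesis, show protein reduction for all four groups and quote the sequencing value as your editing efficiency.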